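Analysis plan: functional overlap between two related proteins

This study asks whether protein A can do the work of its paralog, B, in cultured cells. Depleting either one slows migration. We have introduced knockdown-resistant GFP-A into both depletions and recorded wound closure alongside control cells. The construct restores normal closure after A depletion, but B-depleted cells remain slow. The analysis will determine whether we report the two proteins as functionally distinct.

Reporting distinct functions now could mistake a limitation of GFP-A for a limitation of A. A fusion can fully rescue its own knockdown yet miss a cross-rescue that untagged protein achieves in the same assay. How often this happens is unknown.

We will therefore test both depletions with empty vector, GFP-A, untagged A and untagged B, using knockdown-resistant constructs. We will check expression by immunoblot and compare closure with unrescued and control cells. Cross-rescue by untagged A will establish substitution at that dose. We will claim a B-specific function only if adequately expressed, self-rescuing untagged A fails where B succeeds.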